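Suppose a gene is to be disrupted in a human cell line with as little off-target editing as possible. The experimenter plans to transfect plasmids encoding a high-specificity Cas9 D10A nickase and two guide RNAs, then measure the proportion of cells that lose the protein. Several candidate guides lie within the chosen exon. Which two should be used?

Choose by testing pairs with the intended nickase. Selecting on individual nuclease activity wastes candidates, because a guide that performs badly with an enzyme such as eSpCas9(1.1) can support efficient knockout when paired using its D10A form. This includes guides lengthened to 21 nt or shortened to 17 nt. The mechanism remains unsettled. Give each weak guide a partner that cuts well with the nuclease, on the opposite strand within about 100 bp, with both PAMs facing outward. Prefer Sniper-Cas9-D10A when one spacer is 17 nt. Adopt the pair that produces the most knockout.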